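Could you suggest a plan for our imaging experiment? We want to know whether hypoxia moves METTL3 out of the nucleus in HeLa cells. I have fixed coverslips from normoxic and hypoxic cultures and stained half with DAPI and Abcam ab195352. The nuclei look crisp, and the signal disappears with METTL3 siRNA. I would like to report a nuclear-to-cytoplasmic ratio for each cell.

Stain your remaining coverslips with Proteintech 15073-1-AP. In immunofluorescence, ab195352 largely misses cytoplasmic METTL3, although it detects both pools on westerns. Your siRNA control establishes specificity but cannot expose an unseen pool, so real movement could look like no change.

Titrate the replacement against depleted cells in both compartments. Before calculating background-subtracted ratios, confirm that it detects a cytoplasmic increase, such as after WTAP depletion, that also appears in fractionation blots and, ideally, anti-tag staining of tagged METTL3. These checks matter because the evidence comes from one laboratory.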